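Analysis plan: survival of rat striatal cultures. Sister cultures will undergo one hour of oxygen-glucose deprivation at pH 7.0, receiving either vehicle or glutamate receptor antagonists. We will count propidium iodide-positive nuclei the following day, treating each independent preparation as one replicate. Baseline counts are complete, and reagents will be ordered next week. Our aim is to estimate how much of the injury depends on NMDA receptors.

Subtracting death under DL-AP5 from death under vehicle is customary, but could underestimate that contribution. Near pH 7.0, L-AP5 directly potentiates the acid-sensing channel ASIC1a, as do glutamate, aspartate, NMDA and AMPA. We will therefore use 50 µM D-AP5.

Even antagonists lacking this action can increase extracellular glutamate during deprivation and aggravate ASIC-dependent death. Because evidence is limited, we will measure medium glutamate and calculate protection both with and without ASIC1a inhibition (100 ng/mL psalmotoxin-1). Protection confined to inhibited cultures will be taken to suggest a masked NMDA receptor contribution.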